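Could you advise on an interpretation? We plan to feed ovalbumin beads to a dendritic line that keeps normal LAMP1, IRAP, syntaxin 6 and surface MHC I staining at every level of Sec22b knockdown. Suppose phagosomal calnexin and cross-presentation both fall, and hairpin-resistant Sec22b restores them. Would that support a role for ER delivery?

Yes, although removing a whole protein to test one of its jobs does invite trouble: any other job lost gets counted with the first. A mutation meant to stop ATP hydrolysis in yeast's origin recognition complex, for example, also weakens DNA binding.

That error needs a second casualty. Sec22b shRNA can nearly erase IRAP/syntaxin 6 storage endosomes while ER and lysosome markers look normal, and IRAP loss alone speeds phagosome maturation and impairs cross-presentation. This is why people measure both markers against residual Sec22b in each cell. Yours stay normal however far Sec22b falls, making that explanation unlikely. Run the experiment as planned, and report that result as support for ER delivery.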